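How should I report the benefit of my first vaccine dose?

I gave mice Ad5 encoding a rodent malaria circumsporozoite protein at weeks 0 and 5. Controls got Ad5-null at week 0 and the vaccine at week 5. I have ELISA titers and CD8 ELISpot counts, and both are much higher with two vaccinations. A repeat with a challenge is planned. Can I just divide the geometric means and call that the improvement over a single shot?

**Accepted answer**

That ratio is probably too generous. Your controls had already met Ad5 when they were vaccinated, and in mice this usually cuts or wipes out antibody and CD8 responses to the insert. Even one exposure can weaken the CD8 response.

Build the repeat around a group given buffer at week 0 and vaccine at week 5. Run it alongside both existing groups under identical conditions, plus buffer-only mice as the challenge baseline. Then take differences of mean logs:

- Two vaccinations minus buffer-first is the improvement you want to report.
- Null-first minus buffer-first is the effect of the vector itself.
- Two vaccinations minus null-first, your present figure, is the antigen's contribution.

Work out the vector effect three times, for ELISA, ELISpot and parasite burden, each with a confidence interval and a two-sided test. Reports from different labs are mixed, so check the sign yourself. Antibodies sometimes go up, for instance against fiber-displayed epitopes or, for reasons nobody knows, Friend virus antigens.

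Also confirm exposure with an anti-Ad5 ELISA, and remember that undetectable parasites in two groups cannot show equal protection.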